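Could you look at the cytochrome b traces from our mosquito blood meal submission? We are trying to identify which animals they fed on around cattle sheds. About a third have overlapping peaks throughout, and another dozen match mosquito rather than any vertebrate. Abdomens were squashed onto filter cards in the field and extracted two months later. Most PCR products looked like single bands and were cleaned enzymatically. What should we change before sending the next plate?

I can't see the traces here, but my best bet is that your primers are amplifying mosquito DNA alongside host DNA. That would explain both the mosquito matches and many of the overlaps, because different products of similar length run as one band and survive enzymatic cleanup. The main change I would make is to use a published vertebrate-specific primer set, checked against your mosquitoes and likely hosts. A short target of about 100 to 300 bases in cytochrome b, 12S or 16S copes best with digested blood.

Mixed meals are the next possibility and are quite plausible around cattle sheds. Align a few messy traces with cattle, human, goat and mosquito references. Double peaks just where two hosts differ suggest a mixed meal, while those matching mosquito differences indicate co-amplification. Resolve mixed meals with a host-specific multiplex PCR, or amplicon sequencing if wildlife matters. Keep them in your results, since discarding them would bias the feeding estimates.

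Leftover primers can also cause overlaps from the start by allowing sequencing in both directions. If the second signal fits neither explanation above, repeat the cleanup with fresh enzyme and confirm that each sequencing reaction gets only one primer.

Two months on cards is usually fine if they stayed dry. Digestion before collection matters more, as success falls sharply after roughly 30 to 36 hours, so favour freshly engorged females. Punch the bloodiest area, avoiding tissue, and clean the punch between samples. For weak products, try a 1:10 template dilution to reduce inhibition by haem.

Before committing a plate, test the new primers on about eight mixed samples, four mosquito matches and four that worked. Include cattle DNA, a male or unfed mosquito, and a blank card extraction, which helps reveal human contamination. Sequence the products in both directions, and go ahead once the mosquito and blank are negative and the previously good samples give the same hosts.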